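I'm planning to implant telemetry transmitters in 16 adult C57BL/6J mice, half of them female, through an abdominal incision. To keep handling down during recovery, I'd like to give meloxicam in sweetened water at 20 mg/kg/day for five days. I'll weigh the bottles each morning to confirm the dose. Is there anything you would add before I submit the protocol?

On-target bottle weights would suggest continuous coverage that these mice won't have. At that intake, plasma meloxicam drops below the estimated therapeutic range late in the light phase, though nobody can yet say whether pain returns then. Five days also inflames the stomach and small intestine in both sexes. Among healthy females, expect about a quarter to lose 10–20% of their weight and roughly a tenth to reach humane endpoints. Safety after surgery is unknown.

Try carprofen in the water. Its levels are steadier, but that doesn't prove better analgesia, so pilot it:

1. Weigh every mouse daily, allowing for the transmitter.
2. After day one, measure plasma drug in a few of each sex at the ends of the dark and light phases. Change the regimen for low evening levels or marked weight loss.
3. Score abdominal pain signs and give rescue analgesia when needed.
4. Examine the gut at necropsy, even if weight held steady.

Don't substitute repeated meloxicam injections, which can cause ulcers or death at 10–20 mg/kg. Submit the protocol with the carprofen pilot in place of meloxicam water.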